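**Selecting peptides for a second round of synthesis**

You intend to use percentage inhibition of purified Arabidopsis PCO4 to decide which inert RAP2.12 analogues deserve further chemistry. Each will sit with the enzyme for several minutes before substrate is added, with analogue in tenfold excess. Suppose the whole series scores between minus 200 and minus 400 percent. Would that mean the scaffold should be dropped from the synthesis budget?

Those scores cannot decide the budget. Unreactive mimics preincubated with PCO4 give several times the held control's rate, which produces negative inhibition. Enhancement is small or absent when they accompany the substrate, although that does not make them hidden inhibitors.

Retest a few in both addition orders together, normalising each to its own vehicle. Include freshly diluted enzyme, with and without analogue, to help distinguish activation from protection during the wait. Repair any activity loss first. If enhancement persists, try simultaneous addition, retaining preincubation separately for slow binders. Allocate the synthesis money after that comparison.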